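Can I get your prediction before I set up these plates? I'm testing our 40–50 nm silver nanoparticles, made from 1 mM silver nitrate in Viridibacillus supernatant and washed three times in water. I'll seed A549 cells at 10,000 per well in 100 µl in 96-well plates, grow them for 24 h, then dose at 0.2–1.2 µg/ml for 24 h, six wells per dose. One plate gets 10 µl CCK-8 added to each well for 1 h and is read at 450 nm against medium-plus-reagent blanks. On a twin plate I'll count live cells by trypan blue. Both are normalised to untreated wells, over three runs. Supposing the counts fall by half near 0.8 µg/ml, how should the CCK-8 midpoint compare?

The main thing to size up is the silver's own colour, since particles of this size absorb at 450 nm and your blanks contain none. As a rough estimate, 1 µg/ml gives an absorbance of 0.1–0.15 per centimetre at the plasmon peak. Your path length is about 0.3 cm, so 0.8 µg/ml should add at most about 0.03–0.04, and probably less at 450 nm. Untreated A549 cells should give something like 0.7–1.2 after an hour. That adds only a few percentage points of apparent viability, whereas a substantial midpoint shift would need several times more. Cell-free wells containing particles and reagent would let you subtract it.

The assays also measure different things, since CCK-8 follows cellular reducing activity and trypan blue follows membrane integrity. Silver can depress metabolism before membranes fail, which could lower the CCK-8 midpoint slightly. After 24 h, though, losing half the live cells should dominate both readings, and because you are comparing live counts with untreated wells, both capture growth arrest as well as death.

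I expect the CCK-8 midpoint to fall close to the counting midpoint, at about 0.8 µg/ml, with any optical shift probably comparable to your variation between runs.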